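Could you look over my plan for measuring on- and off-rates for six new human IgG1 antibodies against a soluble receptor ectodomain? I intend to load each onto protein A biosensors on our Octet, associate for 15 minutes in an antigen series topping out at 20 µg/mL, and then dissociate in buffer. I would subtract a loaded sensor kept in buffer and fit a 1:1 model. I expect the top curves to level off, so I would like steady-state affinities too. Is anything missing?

Add a two-hour screen of each antibody before the kinetics. Some antibodies leave protein A faster once they have bound antigen. Your buffer sensor tracks only the loss of free antibody, so subtracting it leaves the extra loss in your curves. An affected trace rises, flattens and falls, and your 15 minutes could end on a flat stretch that merely resembles equilibrium. Over a couple of hours, the loss can exceed the whole antigen signal.

1. For each antibody, load three sensors to the same level. Load a fourth equally with an unrelated antibody.
2. Dip the first three into antigen at 20 µg/mL, an unrelated protein and buffer, respectively. Dip the fourth into antigen at 20 µg/mL.
3. Record for the full two hours, even if the curves seem finished.
4. Overlay the raw traces. If only the matching antibody and antigen fall faster than the buffer reference, treat that pair as affected. A drop below the reference confirms release.

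Screen all six, because a shared subclass and target do not guarantee shared behavior.

For an affected pair, couple the antibody to amine-reactive sensors, which removes the reliance on Fc binding. This is workable, although it has not been shown to give better constants, so repeat the long association and confirm that the fall disappears before running the series. If you are forced to keep capture, first try short associations at low antigen concentrations, bearing in mind that these may only hide the bias. Do not take a steady-state affinity from an affected pair's plateau on protein A.

Run your plan with ordinary buffer subtraction for the antibodies that pass, and move the others to covalent coupling.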